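Cell types share many of their identifying molecules, so a marker validated in a few settings can pick out unexpected cells in the next.

OX40-Cre mice are bred to delete chosen genes in activated and regulatory T cells. They also delete them in healthy epidermis and hair follicles. A disease that starts in the skin's own cells can therefore be blamed on T cells.

The surface protein NK1.1 is used to collect γδ T cells that favour making interferon-γ. This works in C57BL/6J mice. In FVB/n mice, for unknown reasons, it is higher on cells favouring another messenger, IL-17, so the sort probably collects mostly those.

The mechanisms may differ, but both tools are trusted beyond their validation.

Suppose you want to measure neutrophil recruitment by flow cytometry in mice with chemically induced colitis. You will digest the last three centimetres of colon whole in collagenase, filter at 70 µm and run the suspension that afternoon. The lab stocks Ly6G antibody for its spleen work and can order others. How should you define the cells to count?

A definition borrowed from another organ would meet unfamiliar cells here, and count any that happened to satisfy it.

| Tool | Intended cells | New setting | Other cells marked |
|---|---|---|---|
| OX40-Cre | T cells | Skin | Epidermal cells |
| NK1.1 | Interferon-γ producers | FVB/n mice | IL-17 producers |
| Ly6G | Neutrophils | Distal colon | Colonocytes |

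The last row has to be learned: distal colonocytes make abundant Ly6G RNA and protein even when uninflamed, unlike proximal epithelium. The protein evidence comes from sections, so overcounting after digestion is a suspicion to test.

Build the gate on epithelial exclusion and an independent marker. Select live, single CD45-positive, EpCAM-negative cells, and confirm Ly6G-positive candidates with intracellular neutrophil elastase. In a pilot, plot Ly6G against EpCAM for healthy proximal, healthy distal and inflamed tissue, without assuming that double positives are doublets. Your final gate should be almost empty in healthy distal colon.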